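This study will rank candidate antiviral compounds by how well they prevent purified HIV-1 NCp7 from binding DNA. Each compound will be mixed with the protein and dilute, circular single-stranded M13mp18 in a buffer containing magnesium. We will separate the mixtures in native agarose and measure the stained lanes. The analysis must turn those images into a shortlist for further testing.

The conventional analysis would define binding as signal above the free band and inhibition as its loss. That would rank these compounds by their effect on aggregation. NCp7 draws each long circle into a compact particle that outruns free DNA, and only in a slower step do the particles gather into smears and well deposits. Our binding endpoint will therefore be the fast band.

Reactions will contain 1 ng/µL DNA, about 3 µM nucleotides, in 20 mM Tris-HCl pH 7.4, 100 mM NaCl, 1 mM MgCl₂ and 1 mM DTT, and will spend 30 minutes at 37 °C. We will first titrate NCp7 through saturation, then test compound dilutions at about 300 nM protein, or one per 10 nucleotides. Controls will be DNA alone, DNA with protein, and DNA with compound, all with matched solvent and incubation.

Samples will run on a 25 cm, 1% agarose gel in 0.5× TBE at 3 V/cm for 17–18 hours at room temperature before staining. This overnight format is recommended, though it has not been tested against others.

Each lane profile will cover both sides of the free position. We will record the fast band's lead over free DNA and express it relative to the lead with protein and no compound. Trailing and well signals will go in a separate aggregation column. If the protein control smears, we will dilute both partners together, holding one NCp7 per 10 nucleotides, and repeat the series.

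A compound that merely clears the wells while leaving the fast band in place will not count as a binding inhibitor. Nor will one that replaces the fast band with aggregates, since a zinc-free mutant also aggregates DNA without accelerating it.

We will rank compounds by the concentration that halves the forward shift without moving DNA alone, and advance the strongest to an independent binding assay.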